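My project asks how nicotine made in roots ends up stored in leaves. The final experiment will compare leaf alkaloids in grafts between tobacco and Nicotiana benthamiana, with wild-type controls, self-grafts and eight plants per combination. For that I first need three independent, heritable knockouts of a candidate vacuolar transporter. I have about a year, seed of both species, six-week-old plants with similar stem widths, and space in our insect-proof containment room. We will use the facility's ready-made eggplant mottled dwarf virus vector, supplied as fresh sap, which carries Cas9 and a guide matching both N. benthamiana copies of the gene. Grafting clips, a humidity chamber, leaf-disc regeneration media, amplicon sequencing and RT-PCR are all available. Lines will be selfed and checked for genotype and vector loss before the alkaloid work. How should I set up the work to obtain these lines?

The step that matters is getting edits into cells that will make seed. Eggplant mottled dwarf virus is a rhabdovirus, so it can carry Cas9 through the plant, but I expect it to reach the growing tip and germline poorly. I could see excellent editing in leaves and still collect wild-type seed. I cannot rule out some transmission, but relying on it would risk months. Regenerating shoots from infected leaves avoids that dependence, and N. benthamiana regenerates readily.

Grafting would offer little at this stage. Fresh sap should infect N. benthamiana directly, and delivery through a rootstock would not obviously overcome exclusion from the meristem. My six-week-old plants may be less susceptible than younger ones, but they should still have expanding leaves to inoculate. Loss of the insert is also possible, although these vectors tend to be stable and leaf sequencing will show whether editing occurred.

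Regenerants may be chimeric or remain infected, and infection could reduce seed set. Poor seed transmission should nevertheless let me recover clean progeny, and my planned checks cover both inheritance and vector loss. The guide matches both gene copies, but I need all four alleles disrupted, so I will need considerably more than three shoots. Allowing one month for infection, three for regeneration and up to six for two seed generations fits the year, with little room for a false start.

I will rub-inoculate about six N. benthamiana plants now, confirm editing of both copies in systemically infected leaves, and regenerate discs from those leaves without selection. I will sequence roughly thirty shoots, tracking their source plants, and self the best from at least three separate sources. The lines I keep will be progeny with homozygous frameshifts in both copies and no vector by RT-PCR. The clips can wait for the alkaloid experiment.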